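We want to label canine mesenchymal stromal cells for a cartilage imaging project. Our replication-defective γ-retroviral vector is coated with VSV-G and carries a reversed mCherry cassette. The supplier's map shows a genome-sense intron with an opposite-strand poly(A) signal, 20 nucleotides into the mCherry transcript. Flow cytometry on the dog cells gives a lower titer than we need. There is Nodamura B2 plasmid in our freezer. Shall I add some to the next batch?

Keep B2 out of your default recipe. Your insert already cuts short the transcript that would pair with the genome, and when double-stranded RNA is prevented this way, B2 can depress γ-retroviral yield. Investigate two other causes first.

Start with the map. Splice sites on either side of the packaging signal may compete with your intron, so choose a backbone lacking them.

Then consider the envelope. VSV-G lets finished particles transduce the cells making them. Those particles have lost the intron, so they may bring double-stranded RNA back. Try 20 nM bafilomycin A1 for three hours before the next-day medium change to limit entry, and hope for partial recovery at best.

The drug's benefit is known from lentiviral vectors and B2's harm from ecotropic ones, so neither is established for your combination. Test each separately against its own control in three or more paired batches, equalizing DNA with empty plasmid. For wells below 20% red, multiply the red fraction by cells seeded and divide by milliliters applied. Adopt only what consistently raises that figure.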